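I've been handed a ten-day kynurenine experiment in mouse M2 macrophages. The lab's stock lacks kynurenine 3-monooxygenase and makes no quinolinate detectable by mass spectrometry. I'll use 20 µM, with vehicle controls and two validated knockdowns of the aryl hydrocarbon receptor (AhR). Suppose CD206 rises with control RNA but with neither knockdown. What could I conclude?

Ten days is long enough for an additive to become something else, and for its product's work to be credited to the wrong receptor. In ordinary macrophages, kynurenine's slow effect on CD206 probably comes from the quinolinate they make, so I would normally block conversion first.

That explanation needs a working route to quinolinate, though. These cells lack its first enzyme, and the product is verifiably absent. A response under those conditions is just when receptor testing becomes the right move.

I'll run the knockdowns as planned, comparing each with its own vehicle control. If both abolish the rise, I'll conclude that the response to kynurenine treatment requires AhR in these cells.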